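A nanoparticle chemist might reasonably take all lost Prussian Blue absorbance to mean lost particles. Yet transfer from water to neutral buffer lowers absorbance within seconds through a reversible pH effect, so a water reference makes decomposition look worse than it is.

A microbiologist might equally take all the iron in a magnetic extract to mean liberated bacterial magnetic particles. Unbroken cells are collected too, and probably inflate the figure. Each has put one label on a mixed quantity.

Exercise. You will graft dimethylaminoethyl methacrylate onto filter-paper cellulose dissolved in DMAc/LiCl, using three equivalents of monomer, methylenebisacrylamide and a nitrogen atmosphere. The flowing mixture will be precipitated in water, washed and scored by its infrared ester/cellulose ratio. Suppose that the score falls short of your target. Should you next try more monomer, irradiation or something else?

Solution. This score is also a mixed quantity. Alongside grafts it counts crosslinked microgel, which adds to the reading as the pH effect does and withstands washing as intact cells do. More monomer or irradiation could reach the target largely by making gel.

First repair the measurement, since microgel can be responsible for most of it. A time-zero reference rescues Prussian Blue, but this gel forms during the reaction and needs removing. Its particles measure about 30 µm. Before adding water, dilute fivefold with DMAc/LiCl, centrifuge (1,450 × g, 10 minutes) and filter (10–16 µm). Precipitate, wash and dry the soluble fraction. Expect a far smaller 1724/897 cm⁻¹ ratio, and test any change of conditions against that baseline.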